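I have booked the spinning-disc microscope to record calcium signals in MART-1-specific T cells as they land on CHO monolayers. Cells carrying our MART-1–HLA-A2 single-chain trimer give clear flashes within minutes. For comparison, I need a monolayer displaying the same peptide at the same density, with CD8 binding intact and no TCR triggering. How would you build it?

Start by introducing V152E into your MART-1 trimer, using mature heavy-chain numbering. Borrowing the published hotspot K66A could spoil the comparison twice: leftover recognition may still produce flashes, and ligand density can drop even though the peptide is attached.

Sort mutant and wild-type clones for equally bright HLA-A2 staining. Because V152E is established for very few TCRs, run a three-hour coculture first and require untransfected-cell levels of CD107a, IFN-γ and TNF. Then check that the calcium traces also match those on an untransfected monolayer.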